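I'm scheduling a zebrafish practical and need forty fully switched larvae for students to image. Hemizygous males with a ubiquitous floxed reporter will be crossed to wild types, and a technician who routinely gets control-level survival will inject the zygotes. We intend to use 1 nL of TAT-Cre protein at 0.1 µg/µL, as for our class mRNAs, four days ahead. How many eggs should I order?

Needle damage is what usually inflates such an order, but your technician's survival record makes that a minor concern. What governs the count is that you are measuring out a protein as though it were a message. Cells keep manufacturing from a message, whereas they add nothing to a protein you hand them, which probably accounts for the much larger amount required.

Your mix supplies 100 pg, at which the expected fraction of converted larvae is zero. No number of eggs would fill the class, and you would find out on the day.

Load 1 µg/µL instead, diluted on ice that morning, and inject 1 nL into the cell. At 1 ng, about three quarters of embryos are healthy and about 85% of the healthy carriers convert fully, a yield near two thirds. Don't economise with 0.5 ng, where only about a fifth of healthy carriers convert fully. Allow two carriers per larva wanted, making eighty, then double that because only half the eggs inherit the reporter. Order 160 for injection, plus some for uninjected and mock-injected controls, and before class pick out larvae that show the new colour evenly and none of the original.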